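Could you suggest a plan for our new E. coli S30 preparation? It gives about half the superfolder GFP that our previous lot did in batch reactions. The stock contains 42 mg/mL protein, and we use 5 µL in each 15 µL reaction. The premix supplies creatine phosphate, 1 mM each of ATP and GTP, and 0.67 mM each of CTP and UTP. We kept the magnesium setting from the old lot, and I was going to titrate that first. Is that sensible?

Yes, start with magnesium. Standard nucleotide levels become a problem when final extract protein is well above the usual 10–20 mg/mL, where two to three times the NTPs can restore much of the lost yield. Your final concentration is 42 × 5/15, or 14 mg/mL, so that does not apply, and such an increase could inhibit your reaction.

Keep the premix as it is. Vary magnesium in 2 mM steps on either side of your present setting, run triplicates with the old lot as a control, and adopt the best level.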